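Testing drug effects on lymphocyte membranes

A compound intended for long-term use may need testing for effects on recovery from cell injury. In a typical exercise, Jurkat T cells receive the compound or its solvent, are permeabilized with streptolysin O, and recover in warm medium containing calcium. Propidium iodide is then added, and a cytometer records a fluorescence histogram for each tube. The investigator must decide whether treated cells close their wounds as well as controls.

The answer depends on what counts as closed. Partial inhibition may merely nudge the dim peak rightward or add a shoulder, and a boundary in the valley classes both as recovery. Set the boundary at the 99th percentile of the no-toxin negative peak instead, excluding dead cells. Check this baseline with and without drug, and use the same boundary at all toxin doses.

The challenge must also be demanding, since slow cells may finish repairing mild damage within five minutes. Bind toxin on ice over a range such as 50–300 ng/ml, warm for only one to two minutes, and chill before staining for a fixed time.

Calculate incomplete resealing as 100 × (P − P₀)/(100 − P₀), where P is the percentage beyond the boundary and P₀ is its no-toxin counterpart. Concentrate on doses at which solvent controls just begin to fail, and confirm comparable injury without calcium.

This approach rests on limited fibroblast work, and experience elsewhere varies. Check it in lymphocytes by superimposing histograms and examining immobilized cells microscopically.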